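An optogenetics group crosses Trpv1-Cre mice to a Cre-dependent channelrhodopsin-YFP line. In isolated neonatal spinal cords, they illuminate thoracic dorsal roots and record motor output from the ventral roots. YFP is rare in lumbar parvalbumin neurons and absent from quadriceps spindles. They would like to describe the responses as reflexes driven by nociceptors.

**Which other neurons might the light excite?**
It could excite back muscle proprioceptors, which contact median motor column neurons. Some express Trpv1 embryonically, switching channelrhodopsin on permanently.

**Why do the controls miss them?**
Proprioceptor gene expression varies with muscle target. Quadriceps contains limb-type endings, and back-type cells form only about 10% of L3-L4 proprioceptors, versus 60% mid-thoracically.

**What should the group examine?**
They should score YFP in T6-T9 parvalbumin/Runx3 neurons, erector spinae spindle endings and VGLUT1 boutons on median column motor neurons, alongside limb counterparts. Labeling there means the responses cannot be assumed purely nociceptive.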